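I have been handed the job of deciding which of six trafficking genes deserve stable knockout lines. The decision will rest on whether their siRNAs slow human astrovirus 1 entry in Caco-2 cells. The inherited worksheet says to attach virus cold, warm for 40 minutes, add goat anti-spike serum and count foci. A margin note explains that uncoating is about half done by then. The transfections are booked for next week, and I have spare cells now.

A rushed answer could discard useful genes because the control wells were already too sparse to show a drop. The margin note assumes that virus must be safe from serum by the time it uncoats. Uptake does come first, but half-escape for this virus can take around two hours with serum, and about an hour even with a monoclonal. I cannot turn that into a correction factor. The evidence covers few reagents, and metapneumovirus can be over halfway in ten minutes.

So I will give the spare cells control siRNA and make a curve with our goat serum, fixing its dilution, duration and temperature. I will sample at 0, 30, 60, 120, 180 and 240 minutes, expecting nearly nothing at zero. I will divide by counts without antiserum and interpolate the time at 0.5, sampling earlier or later if I miss it. If the pilot falls through, two hours is my fallback.

Each knockdown then gets that interval and its own no-antiserum wells. Those with reproducibly lower fractions get an antibody-free check before I order knockouts.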